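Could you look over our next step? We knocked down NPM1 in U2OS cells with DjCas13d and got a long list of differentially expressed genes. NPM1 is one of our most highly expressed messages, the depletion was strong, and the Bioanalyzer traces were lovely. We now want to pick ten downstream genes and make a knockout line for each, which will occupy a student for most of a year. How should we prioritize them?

Rebuild the list with hfCas13d before choosing any. A message that abundant can trigger enough bystander cutting by DjCas13d to change hundreds of genes, even with lovely traces. Keeping your spacers, hfCas13d should deplete NPM1 about as well with far fewer side effects.

Sequence targeting and non-targeting samples. At comparable knockdown, distrust DjCas13d-only hits, and pick ten from those that also respond to NPM1 siRNA.

Reports vary between groups, so test both enzymes with an untargeted fluorescent reporter. Consistent dimming relative to each enzyme's non-targeting control points to collateral activity.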